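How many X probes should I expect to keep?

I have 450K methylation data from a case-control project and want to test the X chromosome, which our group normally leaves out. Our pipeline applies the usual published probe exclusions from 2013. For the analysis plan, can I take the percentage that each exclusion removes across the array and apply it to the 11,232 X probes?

That calculation could have you reporting over a thousand X probes removed for polymorphisms when none were. The Chen 2013 polymorphic list has no X or Y entries, even though its cross-reactive companion includes both, so variant-affected probes stay in your data.

Match each list to the manifest and count unique probes per chromosome. Read zero on X as missing coverage, and switch to a recent annotation that demonstrably includes it. At minor allele frequencies above 1%, expect roughly 150–180 X removals. Report your actual count with the reference version and threshold.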